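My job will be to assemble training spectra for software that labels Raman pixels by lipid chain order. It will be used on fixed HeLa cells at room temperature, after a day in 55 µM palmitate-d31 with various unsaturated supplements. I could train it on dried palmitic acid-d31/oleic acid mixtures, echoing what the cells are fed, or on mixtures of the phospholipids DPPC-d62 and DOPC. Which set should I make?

Either way, the software will learn from artificial specimens and then judge real ones. It can only recognize states represented among its examples. Since these spectra depend on how chains are arranged, copying the cells' diet doesn't ensure that I have copied anything relevant, and an unfamiliar shape will still receive a label.

The pixels at risk are droplets in the cells given mostly palmitate. Their ordered band isn't reproduced by the free fatty acid mixtures, probably because those don't blend fully. I could get good scores on held-out standards while mislabeling the droplets. If I tidied the training set by discarding patchy spots and keeping the liquid ones, I would be teaching it to call ordered droplets fluid.

So I'll make the phospholipid set, which is known to reach across nearly all the band shapes in these cells. I need seventeen DOPC/DPPC-d62 ratios, evenly spaced from 0 to 8, mixed in chloroform and dried on calcium fluoride. I'll confirm that ten positions per spot agree, crop to 2000–2300 cm⁻¹, remove the slope and normalize. Palmitate-loaded droplets should come out as almost pure DPPC-d62, and I'll add an out-of-range label for those that peak at lower wavenumber still.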